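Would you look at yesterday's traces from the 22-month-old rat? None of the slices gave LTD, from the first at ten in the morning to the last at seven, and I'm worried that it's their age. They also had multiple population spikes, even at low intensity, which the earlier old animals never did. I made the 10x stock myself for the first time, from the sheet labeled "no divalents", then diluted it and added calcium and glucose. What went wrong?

Most likely your ACSF had no magnesium. A "no divalents" stock leaves out both calcium and magnesium, and you mention adding back only calcium and glucose. I can't see the traces here, but multiple population spikes at low intensity are typical of magnesium-free solution. It unblocks NMDA receptors, so baseline stimulation and the train can engage plasticity abnormally. Age is a poor explanation when your earlier old rats never did this.

- Check the sheet and your weighing notes for MgSO4 or MgCl2. If it's missing, the stock is probably fine. Add your lab's usual amount to the working ACSF, typically 1 to 2 mM, which is 1 to 2 mL of 1 M stock per liter.

- To confirm, record a spare slice in yesterday's recipe, then wash in magnesium for 20 to 30 minutes. The extra spikes should subside, though perhaps incompletely, so test LTD in slices kept in complete ACSF throughout.

- If magnesium did go in, suspect excess potassium or a dilution error. Remake the stock, compare it with a colleague's, and check for pH 7.3 to 7.4 when gassed and your usual osmolarity, around 300 mOsm.

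Log yesterday as a solution failure once confirmed, and exclude it from the aging comparison. Add both divalents to your dilution checklist, and try the corrected ACSF on a young rat before using another old one.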